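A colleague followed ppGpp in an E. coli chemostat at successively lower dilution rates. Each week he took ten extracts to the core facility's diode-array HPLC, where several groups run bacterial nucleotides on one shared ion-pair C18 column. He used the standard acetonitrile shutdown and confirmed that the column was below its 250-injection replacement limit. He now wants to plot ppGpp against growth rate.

The replacement limit does not protect this plot. Just 30–50 injections, counting everyone's, can split ppGpp and lower its integrated area, probably through retained metals that acetonitrile leaves behind.

He should confirm pH compatibility, wash with 50 mM EDTA at pH 8.0 between rinses of 5% acetonitrile, re-equilibrate and reinject. Running a ppGpp standard before and after will show whether this column was affected. The facility should repeat the wash roughly every 20–25 injections.

If spikes matching his fast-growing cultures remain unmeasurable afterward, he should quantify ppGpp by anion exchange instead.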